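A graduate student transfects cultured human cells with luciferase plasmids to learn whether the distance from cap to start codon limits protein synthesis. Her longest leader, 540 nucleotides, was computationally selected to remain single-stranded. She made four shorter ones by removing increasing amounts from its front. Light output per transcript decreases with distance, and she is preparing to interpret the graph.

**How can this construction produce a falling curve?**

Distance may contribute, but selecting for single-stranded RNA can also enrich cytosine-rich motifs reported to repress yeast initiation. Expected copies roughly equal length multiplied by the product of the motif's base frequencies, so longer leaders collect more. Her deletions also change the cap-proximal sequence, which may affect ribosome loading.

**What should she build instead?**

Above all, she should exclude repressive motifs and upstream start codons, and vary length between a constant first 45 nucleotides and a constant start context. Disallowing adjacent cytosines is an untested stand-in for a motif list. Within those rules, she should select for diverse, unpaired sequence, checking every full mRNA and tracking composition and adenine-rich tracts. An independent design tests for quirks, and a hairpin far from the cap tests for scanning.

**When can she blame distance?**

She can do so once transcript starts are confirmed and the decline in protein per mRNA survives rewriting suspect segments at unchanged length. That check matters because neither the yeast motifs nor yeast's roughly twofold length cost necessarily applies to human cells.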